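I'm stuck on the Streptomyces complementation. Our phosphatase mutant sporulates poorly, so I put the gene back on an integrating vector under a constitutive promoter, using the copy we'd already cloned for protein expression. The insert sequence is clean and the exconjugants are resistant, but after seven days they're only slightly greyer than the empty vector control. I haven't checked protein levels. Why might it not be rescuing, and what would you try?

I'd suspect the reused insert first, since a clean sequence can still express badly in Streptomyces.

- It may have lost its ribosome binding site during subcloning. Check for one about 5 to 10 bases before the start codon.
- It may be tagged, trimmed to the catalytic domain or optimised for E. coli. Compare it with the genomic gene, watching for rare TTA codons.
- Constitutive expression may disturb the phosphorylation balance. Poor sporulation in the parent carrying your construct would suggest this.

I'd clone the untagged genomic gene with about 300 to 500 bases upstream, which addresses all three. Compare several exconjugants with both empty vector strains on SFM agar, counting spores. If that fails, include the downstream genes to test polarity, then remake the mutant to exclude a second mutation.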